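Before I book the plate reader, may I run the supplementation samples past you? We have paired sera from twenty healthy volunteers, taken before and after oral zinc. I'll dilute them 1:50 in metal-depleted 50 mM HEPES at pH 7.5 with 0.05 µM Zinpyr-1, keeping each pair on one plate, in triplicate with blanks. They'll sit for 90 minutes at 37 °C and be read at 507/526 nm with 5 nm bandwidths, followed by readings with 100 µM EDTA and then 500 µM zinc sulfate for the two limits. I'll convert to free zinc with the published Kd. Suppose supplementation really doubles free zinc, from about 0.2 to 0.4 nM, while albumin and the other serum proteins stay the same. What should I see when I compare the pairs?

Zinpyr-1 was characterised in simple buffer, whereas your wells will contain roughly 12 µM albumin, so it is worth asking which assumptions carry over. One is that the spectrum stays put. Protein association could shift the peaks by several nanometres, which narrow bands would register. However, fluorescein bands are tens of nanometres wide, and you measure the sample and both limits in the same well. Any fixed change in the brightness of the free or bound probe cancels in (F − Fmin)/(Fmax − F). To distort the comparison, the interaction would have to differ between visits, and your proteins are unchanged. A protein effect on Kd would likewise rescale both values while preserving their ratio.

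The method also assumes that zinc is buffered well enough to withstand dilution and the probe. Serum provides this, because dilution lowers occupied and empty albumin sites together. The probe will take up roughly 10 to 20 nM zinc from a pool of a few hundred nanomolar, so it should lower both readings only slightly and by similar proportions.

You should see the post-supplementation samples come out at about twice their partners, near 0.4 versus 0.2 nM, with the absolute values less certain than the ratio. With a Kd of 0.7 nM, the signal will move from about 22% to 36% of the span between the EDTA and zinc limits. Raw fluorescence will rise by less than twofold, and the doubling will appear after conversion. I would go ahead and book the reader.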